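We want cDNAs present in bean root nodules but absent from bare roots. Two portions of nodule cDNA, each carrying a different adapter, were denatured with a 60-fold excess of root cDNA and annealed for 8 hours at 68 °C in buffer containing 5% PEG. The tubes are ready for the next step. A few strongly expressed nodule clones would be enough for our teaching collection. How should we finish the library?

Most people would simply combine the tubes in the same buffer, and here that is right. The reason follows from how amplifiable molecules arise.

Exponential PCR needs a duplex with a different adapter at each end, so one strand must come from each tube. Only strands still unpaired at mixing can contribute. With starting concentration C₀ and rate constant k, their concentration at time t is C = C₀/(1 + kC₀t), approaching 1/(kt) for abundant fragments. Pairing proceeds at kC² and therefore slows as the first incubation lengthens.

Beyond roughly 18 hours, depending on the material, pairing can be so slow that mixing in unchanged buffer yields no library. Such a schedule needs PEG raised to about 15% for the second hybridization. These tubes have had only 8 hours, so enough single strands should remain.

Combine them without denaturing, incubate for 24 hours at 68 °C, dilute, fill in the ends and run nested suppression PCR. Confirm that product forms and that a known nodule transcript is enriched, then pick clones.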